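A worm biologist would naturally assume that RNA is safe once the animal is in lysis buffer. Yet warm digestion with detergent and proteinase K can fragment it without reducing yield, probably because nucleases stay active while the worm slowly opens.

A sediment ecologist places similar trust in mercuric chloride. For unknown reasons, poisoned samples sometimes continue respiring a labelled nutrient, adding carbon dioxide during storage. In each case, a step believed to hold the sample still lets it carry on changing. Consider a request that you might bring to our facility.

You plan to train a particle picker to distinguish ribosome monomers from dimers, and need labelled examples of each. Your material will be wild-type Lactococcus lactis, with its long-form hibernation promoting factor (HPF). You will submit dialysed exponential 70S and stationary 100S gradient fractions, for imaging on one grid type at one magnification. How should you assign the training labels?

Labelling by tube would assume that separation fixed each particle's state, although binding can continue afterwards. The gradient is your supposed stopping step, and subsequent handling is your digestion or shelf time. What probably stays active is the spare binding domain of an HPF dimer, which lets one ribosome capture another. You would teach the picker that real dimers are monomers. Unlike an RNA extractor, you cannot denature everything to halt the process.

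Expect that the dialysed 70S fraction may hold many true 100S dimers, despite its exponential origin. We advise annotating both datasets by hand, particle by particle, and accepting dimers from either when they share a reproducible 30S–30S contact. Hold back some annotated micrographs to test the picker. If you need entire micrographs without dimers, bring us ribosomes from an HPF deletion strain.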